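Subtracting a drug-treated response from a control reveals everything that the drug did, including what it was never chosen to do. S0859, an inhibitor of sodium-bicarbonate transporters, can also abolish neurons' responses at GABA-A receptors. A change in circuit activity may thus be attributed to transport when it comes from lost synaptic inhibition, and washout cannot distinguish them.

BAPTA-AM, which binds calcium inside cells, is used to test calcium's role in clearing damaged mitochondria. At a common dose it can also halt autophagy, the general disposal system. Mitochondria then persist for two reasons, and the experimenter counts only one.

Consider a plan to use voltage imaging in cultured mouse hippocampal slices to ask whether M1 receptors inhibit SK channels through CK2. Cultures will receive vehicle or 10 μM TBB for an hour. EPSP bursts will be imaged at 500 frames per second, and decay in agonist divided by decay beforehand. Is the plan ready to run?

Again a single drug is judged by an outcome with several inputs, so its side actions will enter the subtraction. Optical decay corresponds to circuit activity or mitochondrial clearance, and SK regulation is the intended target. The extra action is known from acute rat slices, where TBB can slow decay despite SK blockade, possibly through NMDA receptors. A prolonged EPSP may lengthen little further, so the ratio suggests that CK2 is required even while the agonist inhibits SK normally. Evidence across laboratories is mixed, and its extension to cultures is a suspicion.

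The plan therefore needs two additions. Check raw decay during 20–30 minutes of TBB exposure in apamin, where further slowing would expose an SK-independent action. Then make voltage clamp the deciding experiment. Record tail currents at baseline, in agonist and in 100 nM apamin, and calculate the fraction of apamin-sensitive current that the agonist spares. Infer CK2 dependence only if TBB raises that fraction above its vehicle value.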